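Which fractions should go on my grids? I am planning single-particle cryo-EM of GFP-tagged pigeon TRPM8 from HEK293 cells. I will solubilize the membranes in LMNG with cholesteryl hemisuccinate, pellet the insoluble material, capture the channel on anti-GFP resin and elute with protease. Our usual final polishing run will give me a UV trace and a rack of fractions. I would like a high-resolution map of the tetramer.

Take the included peak that corresponds to the tetramer, as you would for any detergent-solubilized membrane protein.

You may come across advice to collect the void peak of a Superose 6 column for avian TRPM8. That applies when the channel is still embedded in vesicles made from sonicated cells. Those vesicles image poorly after affinity capture alone, and size exclusion greatly improves their contrast and distribution. They are large enough to run in the void, so that is the peak to keep for such a preparation.

You are dissolving the membranes in LMNG, so your channels will be in detergent micelles. They will enter the pores of the resin and elute after the void. In your run the void will typically contain aggregates, and freezing it would mean imaging the material you meant to remove.

Run the size exclusion column in your normal detergent-containing buffer and check the fractions by SDS-PAGE. Leave out the void and any leading shoulder, pool the centre of the tetramer peak, concentrate it and make your grids.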